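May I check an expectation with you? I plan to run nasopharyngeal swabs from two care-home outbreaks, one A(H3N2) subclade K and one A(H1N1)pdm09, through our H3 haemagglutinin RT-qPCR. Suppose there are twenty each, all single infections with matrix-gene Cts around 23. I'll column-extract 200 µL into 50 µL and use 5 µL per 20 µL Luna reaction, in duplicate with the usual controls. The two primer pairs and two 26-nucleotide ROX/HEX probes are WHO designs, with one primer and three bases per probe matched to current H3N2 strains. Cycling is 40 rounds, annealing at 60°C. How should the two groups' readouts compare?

The WHO designs were developed for human seasonal H3N2 RNA in respiratory specimens. They rely on enough amplifiable RNA, conserved primer and probe sites, and a large sequence difference between H3 and other subtypes. These swabs are the intended material. Each reaction receives RNA from up to 20 µL of specimen, and a matrix Ct around 23 indicates abundant template, roughly ten thousand times the amount giving a Ct of 36.

The property most open to question is sequence conservation, because subclade K has drifted. Mismatches at a primer's 3′ end, or several under a probe, could delay or weaken the signal. However, the oligonucleotides have been matched to current strains, and a stray mismatch in a 26-nucleotide probe is usually tolerated at 60°C. A false negative would require a delay of well over ten cycles, affecting both sets if the sample were to be missed altogether. That is unlikely.

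The opposite concern is that abundant H1N1pdm09 RNA might cross-react. H1 and H3 belong to different haemagglutinin groups and differ far more than H3 subclades do. A signal would require both primers and a probe to bind this very divergent sequence, and adjusting a few bases towards current H3 does not make that plausible. The shared matrix gene is not a target of this assay.

The two groups should therefore separate cleanly. All twenty subclade K samples should give sigmoidal curves in both ROX and HEX, with Cts roughly in the low to middle twenties, within a few cycles of their matrix values. All twenty H1N1pdm09 samples should give no Ct in either channel over 40 cycles, despite being equally matrix-positive. Their correct readout is influenza A positive, H3 not detected.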